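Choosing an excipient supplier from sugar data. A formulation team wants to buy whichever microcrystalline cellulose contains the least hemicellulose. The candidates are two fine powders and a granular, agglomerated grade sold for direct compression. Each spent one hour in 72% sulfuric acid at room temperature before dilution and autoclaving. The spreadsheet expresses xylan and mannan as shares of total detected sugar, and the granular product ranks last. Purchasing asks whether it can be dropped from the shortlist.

Hold the ranking until you know that each sample dissolved. Some coarse, agglomerated grades are only partly hydrolysed after a one-hour swell. Their xylose and mannose are released while some glucan stays solid, so they appear richer in hemicellulose than they are. Similar crystallinity values do not exclude this.

First recalculate the existing results on a weighed basis:

Polymer % = 100 × sugar concentration × hydrolysate volume × dilution factor × anhydro factor ÷ (dry sample mass × fractional standard recovery).

Use 0.90 for glucose and mannose and 0.88 for xylose. A total near 100% supports the original result. A low total or a pellet calls for the following repeat.

1. Break up the granular product in a ball mill and dry it.
2. Accurately weigh two sets of triplicates, about 5 mg per tube. Include a readily hydrolysed cellulose as a control.
3. Wet each portion completely with 50 µL of 72% (w/w) sulfuric acid.
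4. Swell one set for four hours and the other for one hour, mixing occasionally. Keep both at room temperature, since four hours at 30 °C cannot be assumed harmless.
5. Carefully add 1.45 mL of water, then autoclave for an hour at 121 °C with sugar recovery standards.
6. Centrifuge, inspect for solids, measure the supernatant sugars and apply the formula.

If glucose rises while xylose and mannose hold steady, rank the product on its four-hour values. If xylose drops, degradation is making it look purer than it is, and the swelling time needs adjusting. This check matters because the four-hour treatment rests on little evidence, and the separate contributions of milling and time are unknown.

Even the longer treatment may leave some 6–7% of the mass unexplained. Test for lignin and extractives before calling that cellulose, and give purchasing the shortfall alongside the ranking.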